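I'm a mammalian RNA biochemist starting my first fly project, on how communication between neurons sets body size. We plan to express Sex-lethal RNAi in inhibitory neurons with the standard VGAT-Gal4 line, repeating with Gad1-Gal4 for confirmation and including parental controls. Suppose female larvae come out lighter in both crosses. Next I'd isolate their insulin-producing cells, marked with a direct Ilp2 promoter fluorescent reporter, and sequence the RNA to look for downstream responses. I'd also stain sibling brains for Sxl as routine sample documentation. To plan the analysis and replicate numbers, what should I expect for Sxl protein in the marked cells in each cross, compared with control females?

What is the simple expectation? Insulin-producing cells are peptidergic and are usually treated as recipients of GABA signals. They should then keep female levels of Sxl in both crosses.

Could the RNAi spread into them? That is unlikely, because hairpin knockdown in flies largely stays within the expressing cell. Could the reporter interfere? It is a direct fusion, so it adds no Gal4. Leaky hairpin expression should show up in the parental control.

Do the drivers act only in inhibitory neurons? Here I hesitate. The standard lines use cloned regulatory fragments, whose activity also depends on insertion site and developmental stage. They can label cells that make no GABA. Gad1 at least reflects GABA synthesis, while a transporter promoter is a less direct guide. I trust VGAT-Gal4 somewhat less, though that is a judgement.

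Would brief stray expression matter? It could. Sxl maintains its own productive splicing, so a temporary knockdown may leave a lasting loss. These cells also control growth. Losing Sxl inside them could contribute to lighter females and alter their RNA directly. You would then mistake a local effect for communication between neurons.

Doesn't agreement between the drivers exclude that? No. One could act through upstream neurons and the other partly within the insulin cells, giving the same weight change.

I expect Sxl to stay near control female levels with Gad1-Gal4, with moderate confidence. With VGAT-Gal4, I would plan for it to be reduced or absent in at least some marked cells. I put that at roughly even odds, which is too high to assume the crosses are equivalent. Do the stain before sequencing, and quantify nuclear Sxl in about ten brains per genotype, with males defining background and each brain as one replicate. Then interpret RNA changes as downstream responses only in a cross whose marked cells retain Sxl.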